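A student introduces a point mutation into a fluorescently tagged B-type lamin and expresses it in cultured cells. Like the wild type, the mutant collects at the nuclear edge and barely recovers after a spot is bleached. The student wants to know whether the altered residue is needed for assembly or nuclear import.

**1. Do these observations show that the residue is unimportant?**

No. B-type lamins are farnesylated at their C-terminal CaaX motif. The resulting membrane attachment can both position a protein at the edge and limit its movement, even when it polymerizes badly. The two observations could therefore be false negatives with one cause.

**2. What experiment should come next?**

Above all, prepare wild type and mutant in two forms each, one with normal CaaX and one with its cysteine changed to serine to prevent farnesylation. Use one cell line and similar expression. Always compare proteins of the same form, since removing the lipid reduces rim targeting by itself.

Examine about 200 cells per construct at both 24 and 48 hours. A cell counts as nuclear or cytoplasmic if at least 75% of its fluorescence is in that location. The remainder are mixed.

Measure recovery separately in rim, nucleoplasm and cytoplasm, including free fluorescent protein as a mobility standard. The mobile fraction equals (plateau − postbleach)/(prebleach − postbleach). A circular bleach of radius w and half-time t gives a diffusion coefficient of approximately w²/(4t).

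Finally, leave purified protein at 0.1 mg/ml in physiological buffer for one hour and centrifuge for 20 minutes at 12,000 g. Compare how much stays soluble with wild type and a known nonpolymerizing mutant. Sedimentation alone does not prove that filaments formed.

**3. What can the student conclude afterward?**

A difference confined to the nonfarnesylated pair suggests a defect that anchoring offsets. Cytoplasmic buildup could mean faulty import or faulty retention. No difference in either pair is a stronger negative, although native lamins may still hide a defect. Masking has narrow support, from one fly lamin mutant, so the pairs must establish whether it occurs here. Extending the design to lamin A takes care, because its maturation requires farnesylation and then removes the anchor.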